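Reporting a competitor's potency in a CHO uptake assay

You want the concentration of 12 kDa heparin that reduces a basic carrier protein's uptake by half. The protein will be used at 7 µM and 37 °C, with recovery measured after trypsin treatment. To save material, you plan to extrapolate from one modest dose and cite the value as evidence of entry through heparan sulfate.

Extrapolation assumes that uptake only falls. Under these conditions, low heparin doses increase recovery of at least one basic protein up to fivefold, while high doses block it. Another cationic peptide is inhibited at low doses too, so the protein-to-chain ratio is an unreliable guide.

Measure 0, 3, 10, 30, 60 and 100 µg/mL, going further if needed. Assess heparan sulfate dependence with heparinase-treated and untreated cells in the absence of competitor. For potency, report where the measured curve descends through half the zero-heparin signal, and show any hump alongside it.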